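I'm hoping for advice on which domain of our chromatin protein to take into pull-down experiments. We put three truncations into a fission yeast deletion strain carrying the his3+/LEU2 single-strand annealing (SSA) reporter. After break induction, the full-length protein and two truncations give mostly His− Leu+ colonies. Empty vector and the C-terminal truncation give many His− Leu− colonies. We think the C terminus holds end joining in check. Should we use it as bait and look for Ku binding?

Your C terminus seems to matter, but the case for Ku depends on what is in those double negatives. They could have completed SSA and then failed to grow without leucine. If so, you would be seeking a binding partner to explain end joining that never took place. I would proceed in this order.

1. **Establish the junctions, which matters most.** Take at least 10–20 double negatives per construct, where available, from plates containing histidine and leucine. Sequence across the reporter, with unrepaired parent and Leu+ clones for comparison. Restored LEU2 with the intervening region deleted is SSA. Require a sequenced junction for any end-joining call, and log PCR failures as unresolved.

2. **Rescore the rescue.** For each construct, determine f, the share of tested clones bearing the SSA product, with a binomial interval. Add f times the double-negative count to the His− Leu+ count, divide by all colonies, and correct for uninduced background. Don't borrow f from another strain. Little evidence exists on how general this effect is.

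3. **Compare break formation.** Sample through induction and quantify the intact cut site by qPCR against an uncut locus. A chromatin defect may slow cutting itself.

4. **Compare product formation.** Quantify the rebuilt junction in those samples, expressing each as a fraction of that strain's 24-hour signal. This needs no marker expression, but any lag must still be judged against the cutting curves.

5. **Retest growth.** Give sequence-confirmed SSA clones a longer incubation on fresh leucine-free plates. Eventual growth points to a lag or reversible silencing.

6. **Choose the experiment.** Tabulate survival, timing and junction type individually. If the truncation really yields more end-joining junctions, Ku is a reasonable candidate. If it yields normal SSA junctions that appear late, keep your bait but investigate cutting or resection. If both junctions and timing are normal, examine marker expression first.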